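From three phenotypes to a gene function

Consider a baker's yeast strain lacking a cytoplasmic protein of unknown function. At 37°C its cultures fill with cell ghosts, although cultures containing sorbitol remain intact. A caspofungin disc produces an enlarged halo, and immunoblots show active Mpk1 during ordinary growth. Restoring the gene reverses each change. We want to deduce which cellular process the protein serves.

A hasty verdict of "weak wall" could reverse the wall's true condition and put the protein in the wrong process. For a thin spherical shell, stress is σ = Pr/(2h), where P is turgor, r is radius and h is thickness. Turgor is roughly RT times the difference between internal and external osmolarity.

Rupture occurs when stress exceeds strength, so either poor construction or excess solute can cause it. In both cases Mpk1 responds, sorbitol lowers P, heat adds stress, and caspofungin blocks reinforcement. Complementation reverses either cause. We must therefore examine the terms separately.

1. Probe the wall. Treat washed log-phase cells in water, at an A600 near 0.7, with 150 µg/ml Zymolyase 20T. Compare A600(t)/A600(0) with wild type and no-enzyme controls. A faster fall suggests a defect, and a slower fall suggests fortification.
2. Probe the solute. Divide intracellular glycerol in unstressed cells by culture density, using fps1Δ as a positive control. Retention should give a severalfold rise.
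3. Remove the solute, which is the causal test. Delete both GPD1 and GPD2, since either can sustain synthesis. Homozygous diploids give clearer lysis and fewer suppressors. Glycerol-driven phenotypes should all ease.
4. If they do, separate production from escape. At a semi-permissive temperature, sought around 34.5°C, overproduction should aggravate fps1Δ, but disabling an absent channel should change nothing.
5. Verify retention through labeled glycerol efflux after hypo-osmotic shock, correcting for reduced loading. Multicopy FPS1 rescue and resistance to 5–10 mM arsenite, which enters through Fps1, corroborate it. Protein abundance cannot, since poorly active Fps1 may build up.

The first three tests must agree, because digestibility differs from strength and remodeled defective walls can digest slowly. Until then, conclude only that the wall is constitutively stressed. Support for this model is limited to one background, with P inferred. Had Mpk1 failed to activate, signaling would have been the first suspect.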